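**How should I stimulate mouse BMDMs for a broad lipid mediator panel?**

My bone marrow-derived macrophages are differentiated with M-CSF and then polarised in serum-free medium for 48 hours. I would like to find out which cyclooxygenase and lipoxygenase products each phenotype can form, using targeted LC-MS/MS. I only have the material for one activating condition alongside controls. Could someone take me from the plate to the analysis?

Start with Staphylococcus aureus-conditioned medium. Many people reach for A23187 at 2.5 µM for 15 minutes, but that can understate what these cells make. Conditioned medium tends to give substantially larger amounts across the COX and 5-, 12- and 15-LOX pathways, helping you detect scarce products.

1. Match or stratify mice by sex, as female cells can make several times more mediators.
2. Obtain ready-made conditioned medium, or culture a laboratory strain at biosafety level 2 in brain heart infusion broth, shaking for 18 hours at 37 °C. Spin at 3,400 × g for 10 minutes and pass the supernatant through a 0.22 µm filter. Stick to one batch.
3. Exchange the medium in each well of a six-well plate for 1.5 mL PBS plus 1 mM calcium chloride.
4. Add 15 µL conditioned medium (1% v/v). Set up vehicle wells for every phenotype with 1% uninoculated broth, and a blank containing stimulus but no cells.
5. Incubate at 37 °C for 3 hours.
6. Move each supernatant into 3 mL ice-cold methanol containing deuterated standards. Assess viability and measure protein in the remaining cells.
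7. Keep samples at −20 °C for longer than 2 hours. Centrifuge, acidify, extract on C18 and analyse.
8. For each product class, calculate induction as (stimulated amount ÷ stimulated protein) ÷ (vehicle amount ÷ vehicle protein). Inspect the blank for background. If induction is slight or cells are lost, titrate dose and exposure time.

Take that last step seriously, because the evidence is sparse and results across laboratories are inconsistent. The longer incubation may explain some of the benefit, so don't expect a particular fold gain.

This advice excludes platelet-activating factor, which may barely respond to either stimulus in these cells. If your question turns to rapid calcium-driven synthesis itself, ionophore is still appropriate.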